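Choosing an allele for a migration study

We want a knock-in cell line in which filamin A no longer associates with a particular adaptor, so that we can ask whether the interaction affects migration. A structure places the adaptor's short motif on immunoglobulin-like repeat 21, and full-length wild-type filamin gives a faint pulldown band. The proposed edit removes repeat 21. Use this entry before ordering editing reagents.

1. Test the deletion by pulldown first, because it could increase association and reverse your interpretation of migration. Filamin repeats mask neighbouring sites, so wild-type may be a low baseline, and exposed sites may outweigh the deleted one.

2. Compare partner per captured bait across at least three experiments, since structure alone cannot establish the direction. Check destabilising point mutants too, as they can also expose sites.

3. If binding persists or rises, edit the adaptor's motif instead, which should disable binding at every repeat. Confirm that loss before making the line.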